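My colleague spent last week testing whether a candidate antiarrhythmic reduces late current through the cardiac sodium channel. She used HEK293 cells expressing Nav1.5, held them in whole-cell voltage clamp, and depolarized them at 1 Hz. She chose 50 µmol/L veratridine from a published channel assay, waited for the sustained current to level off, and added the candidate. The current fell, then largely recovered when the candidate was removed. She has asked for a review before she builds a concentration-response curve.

Keep the micromolar veratridine and go on to the curve.

Borrowing a dose from a channel assay causes trouble when the experiment uses intact, paced myocytes. In those cells, a small persistent current can lengthen each action potential and raise sodium, so that sodium/calcium exchange favors calcium loading. Tens of nanomoles per liter can then trigger unpaced transients, and a channel-assay dose can contract the cells irreversibly.

Her cells are under whole-cell voltage clamp. Depolarization lasts as long as she commands, and the pipette sets internal sodium. HEK293 cells also lack a myocyte's calcium cycling and contractile machinery. She is measuring the current itself and needs a substantial share of channels modified, just as in the assay she copied.

She should proceed as follows.

1. Set acceptance limits for seal resistance, series resistance, and leak, and record a stable baseline.
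2. Apply 50 µmol/L veratridine until the late current plateaus. Keep the holding potential and pulse rate fixed, because modification depends on channel opening.
3. Add rising concentrations of the candidate, holding veratridine and solvent constant and waiting for a steady response at each.
4. Return to veratridine alone to check recovery. Run vehicle-only cells for the same duration to gauge rundown.
5. End with about 30 µmol/L tetrodotoxin and subtract the remaining current from the earlier traces.
6. Average the current over the same late portion of every pulse. Calculate block as 1 − (current with veratridine plus candidate)/(current with veratridine alone), and fit block against concentration.
7. Measure peak current block separately to judge selectivity.

Her report should state that the potency applies to veratridine-modified channels under this pulse protocol. Whether the candidate also steadies calcium in beating myocytes is a separate experiment.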